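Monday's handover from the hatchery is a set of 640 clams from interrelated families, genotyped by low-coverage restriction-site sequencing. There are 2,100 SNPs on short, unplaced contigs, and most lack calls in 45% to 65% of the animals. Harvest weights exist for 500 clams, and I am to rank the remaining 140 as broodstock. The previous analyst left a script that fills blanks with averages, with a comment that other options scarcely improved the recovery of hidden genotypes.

What catches my eye is that averages were chosen on genotype recovery, with over half the table empty. Nobody checked harvest weight. At this sparsity I expect dismal recovery, yet this is also where multivariate filling tends to gain most over averages in prediction.

The usual recovery score is R² = 1 − sum((true − imputed)²)/sum((true − mean)²). It describes one marker at a time, whereas breeding values depend on resemblance across thousands. Weak information may accumulate, and even errors shared by siblings may convey kinship. The mechanism is unsettled, but a median near zero cannot disqualify an imputer.

First I'll retain SNPs missing in no more than about 70% of animals, then pool weighed clams, candidates and any genotyped relatives. Weights stay out of the imputation.

Next I'll run iterative random forest regression from a mean-filled start. Beginning with the best-covered SNP and ending with the worst, I'll grow 100 trees on its real calls using all other SNPs and replace its gaps with continuous estimates. Each round ends with calculating sum((new − old)²)/sum(new²). Once that goes up, I take the round before, with a ceiling of ten rounds. If computing time becomes a problem, I can try expectation maximization or nearest neighbors across markers.

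Then comes the deciding test. I'll give the inherited matrix and the new one the same repeated cross-validation folds, fit GBLUP, and correlate predictions with held-out weights, both overall and inside families. Tighter SNP filters get the same treatment. The best predictor supplies the broodstock ranking.

I shouldn't promise an improvement. This practice rests on crops with mostly random gaps, and restriction-site variation in clams can make gaps nonrandom. Even if the forest wins, I'll label its filled genotypes as unverified estimates.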